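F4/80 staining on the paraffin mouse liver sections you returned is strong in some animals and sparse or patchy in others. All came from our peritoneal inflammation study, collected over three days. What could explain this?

Uneven fixation across the three collection days is the likeliest explanation, although the pattern alone can't confirm it. Kupffer cells should stain throughout normal liver, so your control animals are a useful reference.

- Fixation may have varied. If samples were processed together, the earliest may have spent longer in formalin, masking F4/80. Optimising retrieval often helps. Strong edges with pale centres suggest underfixation, which is harder to rescue, so score well-fixed regions.

- Staining may have been uneven. Sharp blank patches or differences between runs suggest drying, incomplete dewaxing or poor reagent coverage. Restaining fresh sections should resolve this.

- The difference may be biological. Inflammation can cause Kupffer cell loss and recruit monocytes with weaker F4/80. This should follow treatment, time point or lesions. If you used i.p. clodronate liposomes, compare staining with time since dosing, because even a low dose reaches the liver and can remove most Kupffer cells within a day. Add TIM4 for those animals, as replacement cells restore F4/80 staining but initially lack TIM4.

First, sort the slides by collection day and treatment. Then ask us to restain two strong and two weak blocks in one run, with a normal liver control and matching H&E, and include your fixation times. If the difference persists, CLEC4F and IBA1 staining can help separate cell loss from F4/80 epitope damage. Hold off quantifying until then.

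For future collections, fix 3 to 4 mm slices from the same lobe in ample neutral buffered formalin for 24 hours, then hold in 70% ethanol.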